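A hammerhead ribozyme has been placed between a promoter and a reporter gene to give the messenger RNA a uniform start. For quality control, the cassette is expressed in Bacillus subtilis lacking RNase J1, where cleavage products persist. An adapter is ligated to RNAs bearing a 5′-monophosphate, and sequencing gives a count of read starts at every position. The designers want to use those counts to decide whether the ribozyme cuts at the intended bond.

The interpretation follows from what makes a molecule readable.

1. Let c be the coordinate of the first nucleotide after the cut, numbered in the direction of transcription. The upstream product ends at c − 1.
2. A hammerhead leaves a hydroxyl at c. Ligation requires a monophosphate, so even perfect cleavage gives essentially no reads there.
3. Reads therefore require a second event. At glmS and many EndoA sites in this strain, an unidentified activity removes two nucleotides from the hydroxyl end, leaving a monophosphate.
4. If this product behaves likewise, its first peak lies at p = c + 2, giving **c = p − 2**. Repeated trimming may add later peaks.

Setting c = p would thus make an accurate ribozyme appear to miscut.

Step 4 is an extrapolation for hammerheads, so measure c independently by end-enriched sequencing with cDNA circularization, which accepts either end chemistry. An additional end at p − 2 supports the correction. Another species or a wild-type host would need its own check.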